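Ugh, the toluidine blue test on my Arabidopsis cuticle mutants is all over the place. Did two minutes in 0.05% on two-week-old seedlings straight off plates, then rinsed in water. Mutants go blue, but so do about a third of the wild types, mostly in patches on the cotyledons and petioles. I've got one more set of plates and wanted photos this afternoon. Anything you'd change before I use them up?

I'd stain them right on the plate. Patches on wild-type cotyledons and petioles most likely mean forceps damage. Gently flood with filtered 0.05% dye, keep your two minutes, pour it off and rinse twice with water.

Beforehand, mark any seedlings that are glassy, lying on the agar or sitting in condensation, and exclude them from all genotypes, since those can stain regardless. Score the true leaves, which tend to be more reliable than cotyledons.

Try one plate with wild types first. If they still stain, drop to one minute for both genotypes and check that the mutants still show. Photograph promptly under identical lighting, and count stained seedlings out of the total to back up the pictures.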